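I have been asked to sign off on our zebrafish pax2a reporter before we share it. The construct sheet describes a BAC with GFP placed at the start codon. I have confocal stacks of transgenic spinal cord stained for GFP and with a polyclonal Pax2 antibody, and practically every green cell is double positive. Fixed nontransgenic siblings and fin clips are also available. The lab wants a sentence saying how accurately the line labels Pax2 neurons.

First I must establish whether the antibody binds the reporter itself. Despite the sheet, some native codons may remain in frame with GFP. If they encode an epitope, even wrongly labeled neurons will be double positive.

Pax2 is nuclear, so I will compare single planes from carriers and siblings, raising the gain to catch dim endogenous staining. Cytoplasmic signal tracing GFP only in carriers would be my warning. I will also amplify fin DNA from the 5′ untranslated region into GFP, sequence and translate the product, and compare any retained residues with the immunogen. If there is a fusion, I will express it in other cells and stain them, with controls using plain GFP and omitting anti-GFP.

Should the fusion stain, my overlap says nothing about accuracy. I would then pair an independent interneuron marker with Pax2 in siblings and with GFP in carriers. The fraction of labeled cells carrying the marker, and of marker cells labeled, should agree as the pattern develops. My sentence could then claim agreement between populations, though not cell by cell.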